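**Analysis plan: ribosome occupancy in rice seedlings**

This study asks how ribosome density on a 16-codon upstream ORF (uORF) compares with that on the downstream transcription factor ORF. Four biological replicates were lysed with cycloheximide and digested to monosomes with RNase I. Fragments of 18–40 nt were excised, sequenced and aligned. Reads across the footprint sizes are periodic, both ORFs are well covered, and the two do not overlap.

The standard approach divides uORF reads per codon by main-ORF reads per codon, and it probably runs low when libraries are cut at 27–36 nt. That window loses vacant-A-site footprints of about 21–25 nt, which can be enriched near start codons and hence on short uORFs. Our libraries span 18–40 nt and already include them. We will therefore use the standard calculation without correction.

1. We will calibrate P-site offsets for each read length and keep all periodic footprints.
2. We will count uniquely mapped footprints in each ORF and divide by its length in codons.
3. We will calculate the uORF-to-main-ORF ratio within each replicate.
4. We will report the geometric mean, its confidence interval and the size window, describing the result as relative monosome occupancy.

Reports on the abundance and position of short footprints are mixed across labs, so the analyst should check ours in the routine read-length and metagene plots. A small short-read peak would be unremarkable and would not alter this plan. No additional libraries are needed.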